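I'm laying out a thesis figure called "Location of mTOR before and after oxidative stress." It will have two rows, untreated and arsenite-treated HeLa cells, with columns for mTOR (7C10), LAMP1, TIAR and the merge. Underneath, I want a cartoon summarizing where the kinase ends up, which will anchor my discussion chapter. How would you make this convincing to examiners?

Where mTOR appears in arsenite-treated HeLa cells depends on the antibody: 7C10 shows late endosomes and lysosomes, and another shows stress granules. Your cartoon could therefore leave granules empty merely because you chose 7C10.

For both rows, prepare sister coverslips, handled alike and co-stained for LAMP1 and TIAR. Use 7C10 on one and an antibody reported to show granule mTOR on the other, for which Santa Cruz sc-1549-R is a likely candidate. Draw the cartoon from both sets of panels, and label each site with the antibody behind it.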